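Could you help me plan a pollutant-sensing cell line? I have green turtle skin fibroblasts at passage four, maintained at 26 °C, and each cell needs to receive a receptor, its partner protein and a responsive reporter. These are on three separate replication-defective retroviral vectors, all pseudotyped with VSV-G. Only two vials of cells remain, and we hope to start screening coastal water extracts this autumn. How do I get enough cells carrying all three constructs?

Your line depends most on warming the cells during infection. Delivery is poor at 26 °C, and with independent vectors the triple-positive fraction is p³, so halving the single-vector efficiency p costs you eightfold. Working at biosafety level 2, apply the vectors for 16 hours at 37 °C, then change the medium and resume culture at 26 °C. Sea turtle fibroblasts can tolerate one warm night, though you should still expect only a few percent to carry everything. Support across species is thin, so first check EGFP delivery and recovery in spare wells at 26, 30 and 37 °C.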